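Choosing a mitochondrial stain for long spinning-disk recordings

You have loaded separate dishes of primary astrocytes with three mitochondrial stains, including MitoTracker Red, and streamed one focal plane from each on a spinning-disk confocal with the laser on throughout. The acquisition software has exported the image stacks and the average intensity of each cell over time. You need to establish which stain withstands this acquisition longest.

The exported averages cover entire living cells under uninterrupted light. Mitochondria injured by that light can release stain, which collects in the endoplasmic reticulum (ER) and goes on fluorescing. A cell average includes this signal even after background subtraction, so a leaky stain can appear to be the most durable. Return to the stacks and proceed as follows.

1. Confirm that illumination and starting brightness were matched, adjusting loading concentrations if necessary. Use images without frame-by-frame rescaling.
2. Give each cell a fixed outline, and select an empty region nearby.
3. Segment the mitochondria in every frame, which is the step that matters most. Lightly smooth a duplicate stack and recalculate an Otsu threshold for each image, treating all stains alike. Mitochondria wander out of a fixed mask, and a fixed threshold hides loss by dropping dim pixels.
4. Check that early, middle and late masks retain faint mitochondria and omit ER. Where they fail, stop the curve or segment an independent mitochondrial marker.
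5. From unsmoothed images, record mean intensity in the mask (M), the cell (C), the cytoplasm beyond a slightly dilated mask (O), and the empty region (B).
6. Plot [M(n) − B(n)]/[M(1) − B(1)] against frame n, together with the corresponding curve for C. Rank stains by frames to 20% mitochondrial loss and by final retention.
7. Plot (O − B)/(M − B). Suspect relocation if this climbs, the cell initially brightens, or the cell curve stays above the mitochondrial one. Confirm with line profiles against an ER marker.
8. Score swelling as frames until mitochondrial full width at half maximum reaches 125% of its initial value. Confocal resolution may conceal modest widening.

The mask and ratio are not validated standards, so see whether small threshold changes alter the order. If the stain stays put and both curves agree, the exported averages will do.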